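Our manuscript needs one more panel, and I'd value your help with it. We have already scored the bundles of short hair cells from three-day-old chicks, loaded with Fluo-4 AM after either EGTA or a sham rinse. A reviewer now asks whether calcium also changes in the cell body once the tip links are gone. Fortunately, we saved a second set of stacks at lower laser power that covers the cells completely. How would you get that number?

The customary choice is a bright region close to the transduction channels, but it can make soma calcium look unchanged. Much of that light seems to be organelle-bound indicator, which does not fade when the links are cut.

Give the reviewer the basal half. Generate longitudinal views, set each box's upper border midway down the body, and keep its lower border just within the cell. Check for bright granules, shifting the upper border down equally in both groups to avoid them. Report mean EGTA intensity over mean sham intensity, which should be near one half.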